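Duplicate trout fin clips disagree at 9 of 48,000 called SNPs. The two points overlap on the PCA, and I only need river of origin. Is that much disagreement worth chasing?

No, it isn't worth chasing. Nine mismatches in 48,000 is about 0.02%, or 99.98% concordance, which is well within normal genotyping error and far too little to affect assignment to a river. Two different fish, even siblings, would typically disagree at thousands of SNPs.

Keep the replicate with the higher call rate and drop the other so that the fish isn't counted twice, particularly if it belongs to your reference baseline. Note the concordance for your methods and go ahead with the assignment.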